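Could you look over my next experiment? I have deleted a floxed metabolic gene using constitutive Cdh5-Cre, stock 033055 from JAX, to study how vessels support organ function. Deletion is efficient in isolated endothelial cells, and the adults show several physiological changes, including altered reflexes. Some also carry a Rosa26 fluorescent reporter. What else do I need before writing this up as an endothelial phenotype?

Your priority is a second driver, because you may have deleted the gene in sensory neurons as well. Your strain can recombine virtually the entire neuronal population of lumbar dorsal root and nodose ganglia, while missing sympathetic stellate neurons. Early, short-lived Cdh5 activity is the probable explanation, so adult expression data offer no protection.

Start breeding your floxed allele to Tie2-Cre (JAX 008863) now. It leaves dorsal root neurons unrecombined, although both drivers reach blood lineages.

Meanwhile, cut dorsal root ganglia and the ganglia serving your organs from several untreated adults. Label NeuN and CD31, and calculate the fluorescent fraction of neurons separately for sensory and sympathetic ganglia. Use vessels to confirm detection and reporter-free littermates to judge autofluorescence. Test excision of your actual gene in neurons too, since the evidence comes from a single Rosa26 allele and yours may recombine less readily.

Finally, verify endothelial deletion in both lines and repeat the physiology. Shared changes support an endothelial or blood-cell origin. Changes restricted to the line with neuronal deletion point toward neurons, though endothelium could still participate.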